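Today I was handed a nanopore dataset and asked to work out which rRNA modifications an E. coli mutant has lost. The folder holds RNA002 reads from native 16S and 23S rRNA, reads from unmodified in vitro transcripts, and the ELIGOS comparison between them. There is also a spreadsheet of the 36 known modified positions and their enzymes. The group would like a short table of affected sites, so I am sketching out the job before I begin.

These calls arise when a modified nucleotide disturbs the pore current enough to cause extra basecalling errors. The disturbance depends on the surrounding sequence too, so some fully modified sites give no call. Wild type yields only around 31 of the 36. Simple subtraction from the spreadsheet would hand me a handful of false losses.

What I need most, then, is the parent, processed identically. Until I have it, I will provisionally treat 16S m5C967, m5C1407 and m4Cm1402, plus 23S m5C1962 and m6A1618, as invisible. I must not extend that to all m6A. A2030 normally shows up, and its absence would point to reduced RlmJ methylation. Experience elsewhere is mixed, so I need to check this against our own parent, and again if the organism, chemistry, basecaller or caller changes.

My starting cutoffs will be an adjusted P of at most 0.00001 and an odds ratio of at least 2.5, meaning native errors over correct bases, divided by the control's equivalent. I will tune them on known wild-type sites.

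I will search about five bases on both sides of each position, remembering that m3U1498 can appear five upstream. A neighbouring hit does not establish a new site, even if two programs agree.

In my table, an uncalled site is undetermined when wild type lacks it too or reads are scarce. It becomes a candidate only when it is well covered and normally visible.

For candidates, I will plot the three error rates together. A mutant at transcript level supports loss, one in between suggests partial modification, and one at parental level probably just slipped under my cutoff. This is only semiquantitative.

Last, I will inspect the responsible genes and promoters and request SELECT or oligonucleotide mass spectrometry, preferably with knockout and complemented controls. The invisible sites need separate measurements, such as mass spectrometry or, for m5C, CHEUI.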